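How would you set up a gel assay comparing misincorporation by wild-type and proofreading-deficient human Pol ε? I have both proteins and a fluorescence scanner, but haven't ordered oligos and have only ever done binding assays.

I'd use primer extension with one dNTP omitted.

1. Order a PAGE-purified, 5′-Cy5 25-mer primer without phosphorothioates, which inhibit proofreading. Use a 45-mer template requiring the omitted nucleotide once, about five bases downstream. Make that template base A, G or T, since wild type can pass C as readily as the mutant. Anneal with 1.2-fold excess template.
2. Mix 400 nM DNA and 1 nM enzyme (excess DNA limits rebinding) in 25 mM Tris pH 7.5, 50 mM potassium acetate, 1 mM DTT and 0.1 mg/mL BSA.
3. Start at 37 °C with 8 mM magnesium plus three dNTPs at 200 µM each, because low concentrations can hide the difference. Include no-enzyme and four-dNTP controls.
4. Quench samples over 1 to 4 minutes in formamide/EDTA, heat, and resolve on 15% urea-PAGE.

Quantify full-length / (full-length + stalled), which should be higher without proofreading at matched polymerase activity. The best base and dNTP level may vary between setups, so pilot a few with both enzymes.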